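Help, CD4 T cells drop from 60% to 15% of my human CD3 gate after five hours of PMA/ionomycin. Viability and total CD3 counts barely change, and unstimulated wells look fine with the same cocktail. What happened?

Almost certainly, your CD4 cells are still there but have lost surface CD4. PMA activates PKC, which drives CD4 internalization and degradation, and human T cells do this dramatically within a few hours. Stable viability and CD3 counts, with normal unstimulated wells, fit that well.

To confirm, plot CD4 against CD8 within your live CD3 gate. The CD8 percentage should be about the same, with the missing 45 percentage points now in a CD4-dim or double-negative population.

Your options, in the order I'd try them, are these:

- Gate on CD3-positive, CD8-negative cells. This is the standard workaround, and it rescues your existing data if CD8 is in the panel. Apply it to unstimulated wells too. It includes gamma delta and other double-negative T cells, so check their frequency in those wells, and exclude them where possible if you're measuring IL-17 or another rare response.
- Stain CD4 after fixation and permeabilization, alongside your cytokines, to detect the internalized pool. SK3 is a commonly used clone, but titrate it on stimulated, fixed cells. Recovery may be partial, and is generally better with monensin present, which limits lysosomal degradation.
- Reduce the stimulation. If you're using 50 ng/mL PMA, compare 5, 10 and 25 ng/mL for four hours, keeping ionomycin around 1 µg/mL, and check that cytokine responses hold up.
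- Purify CD4 cells by negative selection beforehand if their identity has to be certain. Alternatively, anti-CD3/CD28 preserves CD4 much better, though it gives weaker cytokine responses and interferes with CD3 staining.

For the next run, I'd include CD8 and move CD4 into the intracellular cocktail, so the two gating approaches check each other. Avoid reporting cytokines from just the remaining 15%, because cells that stay CD4-bright may be a biased, less activated subset. If this run lacked CD8, report responses for total CD3 cells and repeat it for the subset numbers.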